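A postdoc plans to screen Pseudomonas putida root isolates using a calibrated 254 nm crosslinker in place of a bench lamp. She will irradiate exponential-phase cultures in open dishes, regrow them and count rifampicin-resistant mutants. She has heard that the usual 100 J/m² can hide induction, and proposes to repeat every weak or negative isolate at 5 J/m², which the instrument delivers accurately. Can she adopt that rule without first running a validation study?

Yes. In exponential-phase P. putida, 100 J/m² understates or hides mutagenesis that 5 J/m² brings out, even while tolerant controls respond normally. Her crosslinker supplies the same wavelength and doses, so the rule applies. Each retest should use at least three independent cultures, unirradiated portions, and controls with and without Pol V. A low-dose response does not establish that an isolate has Pol V, since this species also responds without it. She should adopt the rule now, keep her clear positives, and try additional doses on isolates that respond at neither.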